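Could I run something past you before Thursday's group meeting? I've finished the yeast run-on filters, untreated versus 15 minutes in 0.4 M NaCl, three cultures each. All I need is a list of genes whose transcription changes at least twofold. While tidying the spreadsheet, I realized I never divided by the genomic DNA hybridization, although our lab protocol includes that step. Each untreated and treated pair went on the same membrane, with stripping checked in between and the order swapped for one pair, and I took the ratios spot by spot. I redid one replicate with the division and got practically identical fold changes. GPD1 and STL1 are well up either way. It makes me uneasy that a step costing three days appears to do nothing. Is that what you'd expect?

Yes, that is exactly what I'd expect, and your fold changes stand. The genomic DNA signal corrects for differences between spots, such as probe amount and length. You compared each spot with itself, so that factor cancels. The step matters when comparing different genes or different membranes, and you needn't do it for the other replicates.

For Thursday, average the three log2 ratios and list genes at or beyond +1 or -1 that agree across cultures, ideally with a false discovery rate from limma. Flag spots near background in either condition. STL1 is barely transcribed without salt, for example, so its induction is convincing but the exact fold change will be uncertain. Also state how you scaled the hybridizations, because scaling to total signal gives changes relative to overall transcription, which salt can lower.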